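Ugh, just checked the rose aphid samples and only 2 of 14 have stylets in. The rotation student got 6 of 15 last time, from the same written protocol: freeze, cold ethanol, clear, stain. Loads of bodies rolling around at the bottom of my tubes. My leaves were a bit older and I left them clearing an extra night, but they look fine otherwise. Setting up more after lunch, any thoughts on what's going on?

It could easily be chance: 2 of 14 versus 6 of 15 isn't a convincing difference (Fisher's p is about 0.2). Ask how the student froze theirs, though, because nitrogen poured straight onto aphids tends to knock them off and pull out the stylets. Yours may also have settled poorly on older leaves. Extra clearing is less likely.

Loose bodies are normal and often leave stylets embedded, so recheck the bare leaves and a few bodies before lunch. Long protruding stylets suggest they were pulled out, while fully sheathed ones suggest they weren't inserted or had time to withdraw.

This afternoon, set up about 30 on young leaves, allow two or three hours to settle, and freeze only motionless aphids with the rostrum down. Pour on the opposite face, with the aphids hanging underneath. Use ethanol chilled on dry ice, warm slowly, pipette solutions gently and clear for the usual time. A third to a half with stylets is a good yield. If you stay well below that, run a batch alongside the student.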